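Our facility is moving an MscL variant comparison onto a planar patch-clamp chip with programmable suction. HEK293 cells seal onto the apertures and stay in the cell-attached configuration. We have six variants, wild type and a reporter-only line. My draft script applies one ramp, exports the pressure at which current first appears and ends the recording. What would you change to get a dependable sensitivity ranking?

Make the script repeat the ramp on each cell until it has collected several full responses. These are large, low-noise currents that stop abruptly on release. Initial ramps often produce only partial bursts, probably because the cytoskeleton restrains the membrane. Their thresholds can be nearly twice a sensitive variant's full threshold, so your draft could report a tie between very different channels.

Pilot about ten cycles, then lock the ramp rate, recovery interval and cycle limit. Keep aperture size constant and establish a suitable peak suction on the chip, since pipette pressures may not transfer. Let ramps continue through flickers.

Save every trace, discard those that fail to regain baseline and classify the rest with variant and pressure concealed. Average onset pressures by class within each cell, then rank variants on full responses alone. List partial thresholds, conversion cycles and the proportion of cells that never convert alongside the ranking.

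This approach rests on limited manual recordings. Verify that full thresholds plateau, reporter-only cells lack comparable currents and conventional excised patches give the same order.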